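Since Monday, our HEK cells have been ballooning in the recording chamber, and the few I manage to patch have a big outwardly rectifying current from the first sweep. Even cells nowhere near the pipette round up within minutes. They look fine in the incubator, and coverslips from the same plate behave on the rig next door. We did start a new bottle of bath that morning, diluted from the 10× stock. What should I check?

Your new bath is almost certainly hypotonic, swelling the cells and switching on volume-regulated chloride current. Measure its osmolality against next door's, expecting about 290 to 310 mOsm/kg, and try their bath on your rig with a fresh coverslip.

If that cures it, discard your bottle and remake it, checking the dilution, the pH and anything added separately, such as glucose, calcium and magnesium. If a careful dilution still reads low, remake the 10× stock, which may be short of NaCl. Flush the lines well before recording.

If cells swell in the borrowed bath too, look for rinse water or cleaning residue in your reservoir and tubing, and bypass them by filling the chamber by hand. Set aside the recordings made since Monday.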